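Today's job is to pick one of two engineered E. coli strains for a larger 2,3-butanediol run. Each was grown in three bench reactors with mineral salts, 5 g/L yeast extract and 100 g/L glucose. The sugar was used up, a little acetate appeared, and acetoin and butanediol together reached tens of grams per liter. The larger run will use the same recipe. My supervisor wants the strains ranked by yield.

The yeast extract makes me pause, because it can mislead badly when acetate is the feedstock. Net production from acetate may be only a few tenths of a gram per liter, and the extract can account for nearly everything measured. For that job I would want acetate-free controls and a defined medium with a starting dose of aspartate plus vitamins.

These reactors, however, ran on 100 g/L glucose. It supplies the pathway's pyruvate directly through glycolysis, and it outweighs the extract twenty to one. Five grams of extract cannot become tens of grams of product, and whatever little it contributes was available to both strains. The acetate here is just a by-product.

So the standard comparison holds, and the recipe can stay. I will total the grams of acetoin and butanediol formed in each vessel, allowing for volume changes, and divide by the grams of glucose used. Then I will compare the strain means against the scatter between reactors. If they are too close to separate, I will favor the faster producer.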